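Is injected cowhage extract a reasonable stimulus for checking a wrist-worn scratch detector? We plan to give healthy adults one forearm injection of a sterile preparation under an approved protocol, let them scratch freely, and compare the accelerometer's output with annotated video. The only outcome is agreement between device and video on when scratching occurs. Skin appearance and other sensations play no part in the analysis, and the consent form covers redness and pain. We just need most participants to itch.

Injected cowhage extract makes about three quarters of people itch, and that is the property your design needs.

The reason to avoid it arises when an experiment requires itch without widespread flare. In healthy forearm skin, the injection flares over roughly ten times the area that cowhage spicules affect, and it hurts more often. For flare-negative perfusion images, you would inject β-alanine or BAM8-22, or leave the cowhage on spicules.

Your outcome is agreement between an accelerometer and a video. A scratch is the same event for both whether or not the skin around it is flushed, and your participants will already have been told about redness and pain. You have no need to switch agents or add perfusion scans.

Allow for roughly a quarter of volunteers not itching. Dividing the number of itching participants you need by 0.75 gives a first recruitment estimate, and some margin is sensible because not every itch leads to scratching. Synchronise the clocks, keep annotators blind to the device output, and go ahead with the extract.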